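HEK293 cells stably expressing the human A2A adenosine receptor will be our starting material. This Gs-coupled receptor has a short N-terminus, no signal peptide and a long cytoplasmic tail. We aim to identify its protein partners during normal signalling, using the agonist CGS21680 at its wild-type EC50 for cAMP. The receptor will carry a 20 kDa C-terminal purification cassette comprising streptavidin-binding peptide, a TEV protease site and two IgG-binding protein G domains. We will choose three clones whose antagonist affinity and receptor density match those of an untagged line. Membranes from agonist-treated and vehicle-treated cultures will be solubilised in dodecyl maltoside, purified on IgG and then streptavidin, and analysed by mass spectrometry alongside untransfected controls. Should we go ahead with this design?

Placing the cassette at the C-terminus leaves the short N-terminus free for membrane insertion, which matters in a receptor without a signal peptide. Gross misfolding should also show up as lost antagonist binding. The protein G domains could bind any serum IgG in the medium, but they face the cytoplasm until the cells are harvested and broken, so neither issue looks serious.

The cassette also adds 20 kDa of protein on the side where Gs, kinases and arrestins must dock, attached to a tail that itself recruits partners. A long flexible tail may keep it out of the way, but could equally let it reach the coupling surface or alter the tail's regulatory contacts. Our clone selection would miss this. Antagonists bind the outward-facing pocket without needing G protein, so a poorly coupled receptor can have normal affinity and density. All three clones would share the defect, and untransfected controls would only identify purification background.

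The agonist dose makes this more consequential. Because cAMP production is amplified, an overexpressed receptor can give a half-maximal response with only a small fraction of its sites occupied. At the wild-type EC50 we are also on the steep part of the curve. If tagging reduced potency tenfold, a simple hyperbolic response would fall from 50% of maximum to about 9%. Treated and vehicle samples could then look alike, and we might mistake the partners of a largely idle receptor for those of normal signalling.

We should hold the purifications until we have compared full CGS21680 concentration-response curves for cAMP in the tagged clones and the density-matched untagged line, including basal and maximal levels. If they agree, we can proceed, and if they differ substantially, we should switch to a smaller tag that passes the same test. The cassette may well prove harmless, but we are confident that antagonist binding cannot establish this, and the whole interpretation rests on it.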